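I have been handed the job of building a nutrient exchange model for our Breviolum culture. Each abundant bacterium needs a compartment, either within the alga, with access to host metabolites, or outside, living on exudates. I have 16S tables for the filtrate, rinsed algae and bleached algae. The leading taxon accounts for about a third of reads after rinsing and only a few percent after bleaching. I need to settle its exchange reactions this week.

I should run the model with this taxon in each compartment, recording both percentages and labeling it closely associated, location unresolved. Assigning it to exudates would be premature, because a true internal resident can decline this much. Bleach might damage DNA within the host, or strip away a plentiful extracellular stage. Evidence for either explanation is thin, so I cannot split its biomass using the read ratio or a correction factor. I will request taxon-specific fluorescence in situ hybridization with confocal stacks, and treat predictions that depend on its compartment as provisional.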